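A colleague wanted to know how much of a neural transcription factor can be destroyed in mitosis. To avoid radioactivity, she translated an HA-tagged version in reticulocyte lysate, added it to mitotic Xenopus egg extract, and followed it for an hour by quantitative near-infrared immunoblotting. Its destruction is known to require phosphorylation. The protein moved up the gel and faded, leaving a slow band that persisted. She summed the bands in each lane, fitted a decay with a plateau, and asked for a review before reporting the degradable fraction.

Summing the bands is right, but the plateau may depend on how the substrate was made. Reticulocyte kinases can phosphorylate a protein during translation. If intermediate phosphorylation triggers destruction and hyperphosphorylation protects, those early phosphates hurry molecules into the protected state. She would then underestimate the degradable fraction, whatever the detection method. The evidence comes from one muscle transcription factor, so she should test her own protein as follows.

1. While a new translation runs, equilibrate desalting spin columns of about 6 kDa cutoff in 20 mM Tris-HCl, pH 7.5.
2. Divide the reaction into three. Leave one portion untreated. Incubate the second with alkaline phosphatase on agarose beads for 30 minutes at 37°C, using enough to collapse the protein to its fastest band. Incubate the third with plain beads to control for heating and adsorption.
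3. Spin every portion through a column. This removes the bead-bound enzyme, whereas soluble phosphatase would carry over and disturb the extract.
4. Blot the inputs side by side. Confirm that the shifts are due to phosphate by treating immunoprecipitated protein with lambda phosphatase.
5. Add 2 µL of each preparation, with similar HA signal, to 18 µL of the same extract at 25°C. Keep the lysate fraction equal, because its kinases remain. Include interphase and proteasome-inhibited controls.
6. Take 2 µL samples from time zero through an hour. Divide the summed signal of all forms by that sum at time zero, and compare plateaus as well as rates.
7. Repeat across extracts, holding the lysate lot, calcium and EGTA constant.

If the treated protein reaches the slow band later and disappears more completely, her original figure was too low. If the preparations agree, it stands and she can omit the treatment. Neither outcome shows that hyperphosphorylation protects the protein in cells.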